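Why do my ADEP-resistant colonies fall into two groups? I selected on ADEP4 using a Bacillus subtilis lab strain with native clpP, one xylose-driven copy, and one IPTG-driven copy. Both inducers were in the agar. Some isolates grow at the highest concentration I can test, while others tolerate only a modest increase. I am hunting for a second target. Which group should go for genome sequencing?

Send neither yet. Both groups could carry single clpP mutations, because subunits that misassemble can capture wild-type ClpP in inactive rings. Three copies may therefore give resistance as often as one.

ADEP induces the native promoter, so your highly resistant group probably has native-copy mutations, and the modest group probably has mutations in a weaker, added copy. That assignment has limited support, so verify it. Compare ClpP levels with the parent's, with and without inducers and ADEP, and sequence each copy and promoter individually. Only fully intact isolates merit genomes, and there may be none.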